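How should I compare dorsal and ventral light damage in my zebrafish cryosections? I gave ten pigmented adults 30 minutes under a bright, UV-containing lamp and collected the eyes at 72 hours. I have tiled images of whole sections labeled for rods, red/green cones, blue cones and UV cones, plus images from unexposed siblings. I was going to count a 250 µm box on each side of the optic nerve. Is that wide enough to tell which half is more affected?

Best answer: Change your dividing point before worrying about box width. The zebrafish nerve head is in the ventral half. Diffuse bright light damages rods and red/green cones in a narrow horizontal band, which can lie above the nerve but mostly below the true middle. Your design could therefore call a mainly ventral lesion dorsal, however wide the boxes are. Small boxes can also miss large lesions farther out.

Your tiled images already contain what you need.

1. Draw a segmented line along the retina from the ventral margin to the dorsal margin. Its length is L, and the halves meet at L/2. Note the nerve's position for reference.
2. For each subtype, read off the distances where the lesion begins (a) and ends (b). UV cone borders are sharp. Rod loss fades gradually, so choose a fixed rule, such as a rhodopsin reduction of 50% or more relative to matching locations in the siblings.
3. Calculate ventral length as max(0, min(b, L/2) − a) and dorsal length as max(0, b − max(a, L/2)). Divide each by L/2 and multiply by 100.
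4. Include matched anterior, central and posterior sections if you have them. They need not contain the nerve.
5. Pair the halves within each fish, and never pool subtypes. Rod and red/green lesions can extend farther ventrally while UV and blue lesions extend farther dorsally.
6. Plot the borders, nerve and midpoint together. Report the damage between the landmarks so that readers can compare your work with nerve-based measurements. Then move the midpoint each way by your tracing error and see whether the conclusion holds.

If you also want the fraction of cells lost, place your boxes at defined distances from the midpoint.

The evidence for those subtype patterns covers a narrow range of conditions, so check them in your own plots. Also, a lesion's location alone does not show that the cells there are intrinsically more vulnerable.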